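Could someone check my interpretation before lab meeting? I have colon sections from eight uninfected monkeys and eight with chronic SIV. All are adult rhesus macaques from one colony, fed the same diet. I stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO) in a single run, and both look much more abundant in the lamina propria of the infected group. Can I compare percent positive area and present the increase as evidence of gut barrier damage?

Most people would compare the stained areas directly and read the increase as damage, and here that is right.

That reading becomes unsafe when the groups belong to different species. Healthy African green monkeys, for instance, have more colonic LPS and MPO than healthy rhesus and overlap some chronically infected ones, although their epithelium is unbroken and their peripheral nodes are nearly free of LPS. Such comparisons need separate baselines, a measure of epithelial continuity and evidence of spread beyond the gut. Your animals are all rhesus, with colony, diet and staining run in common, so your controls already supply the proper baseline.

Go ahead and photograph about 9–12 fields per animal at 200×. Compute 100 × positive area / tissue area for each marker, average the fields, and compare the groups using one value per monkey. Expect virtually no MPO-positive cells in the uninfected lamina propria. An increase that stands clear of the variation between animals is a useful sign of barrier damage in rhesus, and you can present it that way.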